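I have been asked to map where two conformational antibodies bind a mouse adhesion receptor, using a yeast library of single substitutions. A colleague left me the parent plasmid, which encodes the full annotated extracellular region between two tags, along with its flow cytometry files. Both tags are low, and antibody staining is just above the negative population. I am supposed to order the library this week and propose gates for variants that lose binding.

I cannot detect lost binding when the parent scarcely binds, so the order has to wait. It is tempting to blame a fragile fold, but having both tags low makes me question the boundaries. The annotation may run past the domain into a hydrophobic stretch next to the membrane. That alone could suppress display and almost all conformational staining, and substitutions in the stretch could then alter my signal without touching an epitope.

I will compare both ends with the predicted structure, drop any native signal peptide, and make versions with and without each hydrophobic overhang. Exon junctions are candidate cuts, provided I keep structural cysteines and both epitopes.

After three independent inductions, I will divide each tag and antibody geometric mean by the trimmed value. If both tags are lower in the original, the extra residues are costing me display. I need that check because the precedent is a single protein.

The best version becomes my library parent, once heating confirms that the antibodies report folding. If binding remains weak, I will stabilize the trimmed version before mapping.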